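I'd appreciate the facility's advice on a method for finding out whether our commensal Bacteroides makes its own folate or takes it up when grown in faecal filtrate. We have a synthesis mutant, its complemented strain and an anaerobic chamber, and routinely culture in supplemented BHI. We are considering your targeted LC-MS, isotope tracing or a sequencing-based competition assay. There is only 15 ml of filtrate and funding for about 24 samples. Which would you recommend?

We'd recommend isotope tracing with a targeted LC-MS readout, because it can distinguish synthesis from uptake in the same cells. Folate concentrations alone don't reveal origin, and competition measures whether synthesis matters for fitness, with the risk that cross-feeding hides the defect.

1. Start with a growth test. BHI carries over folate and thymidine, and folate inside the cells survives washing, so a few normal doublings needn't mean uptake. Wash all three strains and passage them in the same defined medium, with folate titrated to limit the mutant's yield while keeping it viable, then wash again. Compare them in 200 µl filtrate cultures in triplicate, with an extra mutant set given ample folate, using about 2.5 ml. Inoculate lightly and watch for a late plateau.

2. Spend four samples on a pilot: filtrate alone, an unlabelled wild-type pellet, a labelled pellet from defined medium and a labelled pellet from filtrate. These establish available folates, sensitivity and achievable labelling. We'd start with about 10 µM carbon-13 ring-labelled para-aminobenzoate (pABA), and measure native pABA because it dilutes the tracer.

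3. Use 18 samples for three strains, two conditions and three biological replicates, precultured as in step 1. One condition gets labelled pABA to measure synthesis, and the other gets labelled folate to test uptake, ideally matching the main form and concentration in your filtrate. At 0.5 ml each, this takes 9 ml and leaves two samples for uninoculated tracer controls.

4. Harvest in exponential phase after at least five doublings. Wash the pellets cold, protect them from light and freeze immediately. Extraction should include ascorbate and a deconjugation step, since folates oxidise readily and carry polyglutamate tails.

Folate labelling close to that of the available pABA indicates mostly synthesis. Unlabelled folate alone doesn't prove uptake, because cells can also make their own pABA, which is why the second condition matters. Check where your mutant is blocked, too, as added pABA would rescue a defect in pABA production.

If the mutant won't grow in filtrate, reassign its samples to wild-type replicates. Rescue by added folate suggests that the filtrate supplies too little, while no rescue could mean starvation damage or poor uptake. If the pilot signal is too weak, use fewer, larger wild-type cultures, or fall back on growth and competition assays read by qPCR.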